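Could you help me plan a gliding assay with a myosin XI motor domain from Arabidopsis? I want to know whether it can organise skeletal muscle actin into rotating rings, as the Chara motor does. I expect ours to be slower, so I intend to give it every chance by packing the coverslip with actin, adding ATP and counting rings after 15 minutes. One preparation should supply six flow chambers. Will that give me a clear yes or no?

A packed coverslip could give you a false no. With the Chara corallina motor, about 15 filaments/µm² gives stable rings in roughly 10 minutes, whereas three to five times that density favours streams and makes rings scarcer and two to three times later. Your motor may have a different optimum, so vary the loading.

1. Using dilute actin, increase the myosin until the curvature of single-filament paths stops rising.
2. Load pairs of chambers with 1, 2.4 and 7 µM filamentous actin, including a trace of labelled filaments. Keep the myosin preparation and perfusion identical, and leave out methylcellulose.
3. Bind the actin and wash, both without ATP, then add ATP.
4. Calculate each surface density as labelled count ÷ (area × labelled fraction).
5. Count rings in several fields at 10, 25 and 45 minutes. Since you expect a slow motor, count again at 90 minutes or later.

Should every chamber lack rings, recheck that single filaments curve before judging the motor. Otherwise, build your next experiments around the loading that yields the most rings.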